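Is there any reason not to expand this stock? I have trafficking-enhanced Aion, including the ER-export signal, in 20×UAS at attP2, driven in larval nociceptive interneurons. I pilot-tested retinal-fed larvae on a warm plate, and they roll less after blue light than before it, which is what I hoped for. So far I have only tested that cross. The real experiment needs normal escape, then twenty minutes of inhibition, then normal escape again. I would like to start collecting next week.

Hold off, because your pilot cannot show that escape was normal to begin with. Enhanced trafficking means less Aion is needed, and 20×UAS can blunt nociception in the dark while still allowing a further drop with light.

Run dark-reared, retinal-fed larvae beside both parental controls and no-retinal siblings, with no blue exposure. If yours roll less, check for light leaks. If that does not fix it, switch to 5×UAS, for example pUAST-attB at attP2 without Syn21, and repeat the comparison. I would start that line now, since it is the better first choice for this construct. The defect is only known from one circuit, though, so your present stock may pass.

Once baseline is sound, activate for 30 seconds at 460 nm and 0.08 mW/cm². Test separate groups out to twenty minutes, because Aion closes with a time constant of roughly 15 minutes. In another group, confirm that an immediate reset at 595 nm and 7 mW/cm² largely restores escape. Look for a clear, sustained reduction, and expect some larvae to keep rolling.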